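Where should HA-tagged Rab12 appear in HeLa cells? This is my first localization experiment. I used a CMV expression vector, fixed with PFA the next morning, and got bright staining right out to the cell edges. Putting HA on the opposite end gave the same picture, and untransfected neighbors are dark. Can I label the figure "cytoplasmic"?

Not yet. Wherever HA sits, surplus soluble Rab12 can drown out Golgi staining, and PFA locks it in. Let it escape before you fix.

Put live cells on ice for 5 minutes with 40 µg/mL digitonin in chilled buffer (2 mM magnesium acetate, 110 mM potassium acetate, 20 mM HEPES, pH 7.2). Wash gently with detergent-free buffer, then fix and stain for HA and TGN46. People report uneven success, so compare against an untreated coverslip to see whether the glow clears and the Golgi stays intact.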